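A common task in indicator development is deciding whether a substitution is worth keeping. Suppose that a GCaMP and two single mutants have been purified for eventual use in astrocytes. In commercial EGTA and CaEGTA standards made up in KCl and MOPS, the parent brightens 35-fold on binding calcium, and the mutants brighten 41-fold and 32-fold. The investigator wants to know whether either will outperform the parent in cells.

These numbers cannot settle the question, because the standards lack the 0.5–1 mM free Mg²⁺ found in cytosol. Magnesium can raise a GCaMP's calcium-free fluorescence severalfold while leaving its saturated fluorescence unchanged. One substitution can greatly alter this effect, so the error does not cancel between relatives.

Keep both mutants, and read all three proteins at equal concentration, calcium-free and saturated, each with and without 1 mM free Mg²⁺. Allow for chelation by EGTA and use cytosolic pH. Rank them by R = Fsaturated/Fcalcium-free with magnesium present. If magnesium multiplies only the baseline, by a factor M, it divides R by M. A sensor whose baseline triples therefore keeps a third of its fold change, a loss far larger than the gaps above.

Check that the order holds from 0.5 to 2 mM, and inspect saturated brightness separately, since a sensor with a wide range may be dim. The effect is documented for only a few related sensors, so confirm the choice in astrocytes with ionomycin and ATP.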